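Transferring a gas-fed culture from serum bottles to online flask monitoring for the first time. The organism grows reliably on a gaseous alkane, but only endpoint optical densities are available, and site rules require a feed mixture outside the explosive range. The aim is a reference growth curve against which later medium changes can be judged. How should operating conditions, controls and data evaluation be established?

I would use a lean alkane-in-air feed, establish where gas transfer limits growth, and build the reference from three independent runs. The main trap is that a safe feed may supply far less alkane than your bottles did, so the curve reflects transfer and hides medium effects.

1. Agree the feed with your safety officer. Limits are commonly 25 to 50% of the lower explosive limit, which is about 4.4% by volume for methane, 1.7% for propane and 1.4% for butane. Certified premix is simplest. A mixer is more flexible, but must shut off the alkane if the air fails. Vent the exhaust to extraction.

2. Start with 10 to 20 mL in 250 mL flasks at 300 rpm and a 50 mm throw, with about 10 mL/min of humidified gas each. Keep your usual medium and temperature, and inoculate at OD 0.05 to 0.1 from an active, alkane-grown preculture. Measure every 30 minutes, keeping any sealed phase short to avoid depleting the alkane.

3. Run a pilot at two fill volumes. Where the oxygen transfer rate (OTR) curves overlap, transfer is not limiting. A lower plateau at the larger fill indicates limitation, almost certainly by alkane with this feed, so reduce the fill or shake faster. If the lag is unusually long, add 0.5 to 1% CO2, which sealed bottles accumulate naturally.

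4. Include triplicate cultures, a sterile blank for drift, an inoculated air-only control for growth on carryover, and a serum bottle to check the inoculum. Take OD and pH samples from extra flasks on the same gas.

5. Subtract the blank and fit ln(OTR) against time over the exponential region, ideally spanning three doublings. Report growth rate, time to a fixed OTR, total oxygen consumed and final biomass, with standard deviations between runs.

If your site instead requires a feed with only a few percent oxygen, oxygen may limit first and the OTR may round into its plateau over hours, probably in part because headspace oxygen falls as uptake rises. Leave that shoulder out of the fit, and check whether it moves with fill volume before blaming the medium.

If the exponential region is too short, lower the inoculum, or move to a stirred reactor for better transfer. Include the reference medium in every later run, so that a variable preculture cannot pass for a medium effect.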